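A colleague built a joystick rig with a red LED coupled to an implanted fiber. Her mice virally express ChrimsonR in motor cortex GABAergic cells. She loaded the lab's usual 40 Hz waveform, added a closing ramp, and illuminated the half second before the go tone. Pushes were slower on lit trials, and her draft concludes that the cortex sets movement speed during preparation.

Reusing 40 Hz is common, but it can leave cortex inhibited much longer than channel kinetics predict, even with a ramp. She may have suppressed the push itself. She should try 10 Hz with 2 ms, 2 mW pulses, a tentative starting point to check against 5, 20 and 40 Hz in awake recordings. The task should then be repeated at the slowest rate that silences almost completely, with recovery brief relative to the push. Other regions need separate checks, as the superior colliculus can require 20 Hz.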